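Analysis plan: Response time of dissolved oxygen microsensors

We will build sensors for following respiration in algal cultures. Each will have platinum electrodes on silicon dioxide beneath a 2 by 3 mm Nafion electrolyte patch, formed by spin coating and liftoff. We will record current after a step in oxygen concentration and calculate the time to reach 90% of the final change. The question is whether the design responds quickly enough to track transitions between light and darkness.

Response times will represent the design only if the patches are sound, because a tear can expose platinum or interrupt the ionic path. We will therefore define them in 15–20 µm of AZ 4620. Conventional 1–2 µm resist is already taller than the film, but far thicker resist helps Nafion pattern cleanly. As the case for this is still informal, inspection will precede analysis.

Coating will start from 0.83% Nafion diluted with 2-propanol, a 3–10 second spin at 750–1000 rpm, and a 20 minute cure at 120 °C. This yields about 60–420 nm, and we will measure the actual thickness because it affects oxygen diffusion.

For each chip, we will record whether the resist remains intact after coating and whether liftoff leaves attached, complete patches with clean surroundings. Response times will be summarized for passing sensors, with rejected sensors counted separately.

Major process development or inadequate resolution would call for a preliminary comparison of about 2, 7 and 15–20 µm resist. We anticipate neither, so fabrication will proceed with the thick layer.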